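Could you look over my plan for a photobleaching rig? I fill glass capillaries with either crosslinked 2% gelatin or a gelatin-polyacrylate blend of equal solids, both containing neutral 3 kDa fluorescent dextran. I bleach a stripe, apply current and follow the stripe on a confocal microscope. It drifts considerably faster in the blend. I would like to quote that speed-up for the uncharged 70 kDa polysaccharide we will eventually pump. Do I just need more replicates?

You need more tracer sizes. Even at 2%, going from 3 to 70 kDa can halve mobility in gelatin yet raise it by half with polyacrylate, roughly tripling your speed-up. A bleached stripe still reports the tracer's motion.

Bleach 3, 10 and 70 kDa dextrans separately in your working medium, using at least three capillaries per gel. Subtract field-off drift and divide by the field, IR/L, from each capillary's current, resistance and length. Quote the ratio at 70 kDa. Evidence is limited and laboratories disagree, so let your own curves establish each trend.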